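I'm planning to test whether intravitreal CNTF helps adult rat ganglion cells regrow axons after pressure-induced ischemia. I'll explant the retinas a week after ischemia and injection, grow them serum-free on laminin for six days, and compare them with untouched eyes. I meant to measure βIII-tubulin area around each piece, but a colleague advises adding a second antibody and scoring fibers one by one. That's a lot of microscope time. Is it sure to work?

Yes, it deals with a real error in your plan. Explants from eyes treated this way send out extra glia, and dozens per explant express βIII-tubulin, against a handful from untouched eyes. Area scores those cells as axons, so it could flatter CNTF by an unknown amount. Counting only fibers that lack the glial marker GFAP keeps identified glia out of the result. Labs use this count, though the advice doesn't come from a head-to-head test against area, so I can't promise that it will change your answer.

1. On day six, stain for βIII-tubulin, GFAP and nuclei, and have someone code the slides.
2. Draw a line 200 µm outside the entire explant edge.
3. Count the tubulin-positive, GFAP-negative fibers that cross it.
4. Follow each fiber individually where it runs along a glial process. Erasing GFAP-positive pixels would erase real axons too.
5. Record glial outgrowth and double-positive cells separately.

Add ischemic eyes injected with vehicle, stain them the same way, and judge CNTF by its axon counts against that group.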